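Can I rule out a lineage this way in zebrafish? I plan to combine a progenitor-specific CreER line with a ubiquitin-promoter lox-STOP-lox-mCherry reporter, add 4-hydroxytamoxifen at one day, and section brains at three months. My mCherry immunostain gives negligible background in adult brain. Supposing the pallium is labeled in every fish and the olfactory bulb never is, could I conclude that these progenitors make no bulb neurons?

Autofluorescence swamping faint cells is the familiar worry, but your low background disposes of it. The weak link is using success in one tissue to vouch for silence in another. Different branches of a family can separate before marking, or differ in how well they express the marker afterwards. Your red pallium therefore can't guarantee that bulb descendants would be red, and you might declare the progenitors more restricted than they are.

Mouse ROSA26R lacZ blanks are inconclusive for this reason. That reporter labels most adult forebrain neurons with suitable drivers, yet appears to miss some in two CreER lineages. The cause is unknown, labs get differing results, and none of this shows that your line fails.

Check it, beginning with recombination: compare successive treatment days, and confirm efficient switching before bulb neurons arise. Then cross separately to an independent neuronal reporter known to work in adult bulb, as mouse workers would use a Tau reporter, matching treatment, age and sections. Until then, write "no contribution detected with this driver, timing and reporter".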